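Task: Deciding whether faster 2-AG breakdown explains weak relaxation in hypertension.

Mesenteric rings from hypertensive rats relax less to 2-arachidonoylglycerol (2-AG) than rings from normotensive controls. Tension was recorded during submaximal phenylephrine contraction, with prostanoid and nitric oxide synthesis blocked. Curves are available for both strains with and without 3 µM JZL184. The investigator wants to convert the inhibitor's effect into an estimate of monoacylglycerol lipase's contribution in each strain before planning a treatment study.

Hold off on that calculation. At 3 µM, JZL184 can reduce tone unaided, so a strain difference might reflect sensitivity to the drug's relaxant action. Restoring tension with phenylephrine would leave that ambiguity.

Repeat the curves after 40 minutes with 300 nM, enough for this covalent inhibitor to enhance 2-AG relaxation. Because the threshold for direct relaxation is uncertain, first run full-length inhibitor-only and vehicle traces in contracted rings from each strain. Lower the shared concentration if either strain loses tone to the drug. Then compare the enhancement between strains.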